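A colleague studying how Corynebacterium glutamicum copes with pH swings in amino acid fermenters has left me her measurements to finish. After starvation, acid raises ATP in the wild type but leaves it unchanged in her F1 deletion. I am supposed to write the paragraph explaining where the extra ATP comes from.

I can't credit the synthase yet. Her starved mutant might also be unable to make ATP by substrate-level phosphorylation, and an FO deletion with intact metabolism might still respond to acid. Whether either happens in this species needs testing.

I'll starve wild type and both deletions, then give parallel portions acid, mock or 5 mM glucose. A mutant counts as background only if glucose raises its ATP normally. Then I'll subtract its mock-corrected acid response from wild type's, per biomass, for a provisional estimate. If neither qualifies, I won't assign a share.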